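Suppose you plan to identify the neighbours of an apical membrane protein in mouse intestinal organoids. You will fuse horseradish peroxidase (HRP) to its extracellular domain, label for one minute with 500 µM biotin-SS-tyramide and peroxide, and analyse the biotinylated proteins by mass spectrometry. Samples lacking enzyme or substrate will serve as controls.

**What could mislead you?** In fly follicle cells, these conditions mainly label basement membrane, micrometres from an apical bait, despite blank controls. Whether organoids behave likewise needs checking.

**How would you check?** Compare 500, 50 and 10 µM for one minute, plus 500 µM for 15 seconds. Co-stain bait and biotin, and image the full depth without saturation. In dissected fly egg chambers, either 10 µM or the short reaction restores apical labelling.

**Which condition should you use?** Faint overlap is insufficient. Choose one with blank controls and most biotin at the bait.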